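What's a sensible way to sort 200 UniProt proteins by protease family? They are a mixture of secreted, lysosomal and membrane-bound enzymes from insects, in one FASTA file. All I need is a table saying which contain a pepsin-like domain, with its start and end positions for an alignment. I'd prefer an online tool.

InterProScan is the usual choice, and since your sequences are database copies, it may answer from saved results. That matters when the saved material lacks the analysis you need. Around 2013, exact UniProt matches could come back without transmembrane helices, probably because licensed predictors weren't included, and so anchored enzymes looked soluble.

Your table, however, uses only domain identities and coordinates, which that omission leaves alone. Even if every helix vanished from the report, you would select the same proteins and cut them at the same positions.

Submit the sequences unchanged with the default settings, export the matches, and take the boundaries from the same pepsin-like domain signature throughout.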